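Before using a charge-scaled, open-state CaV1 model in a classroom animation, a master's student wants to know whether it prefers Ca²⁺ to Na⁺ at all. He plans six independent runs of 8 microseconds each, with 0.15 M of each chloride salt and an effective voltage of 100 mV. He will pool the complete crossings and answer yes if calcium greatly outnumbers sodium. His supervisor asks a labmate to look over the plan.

The plan is sound. Crossing counts become misleading when someone turns up the field to collect events faster. In this model, calcium's advantage of tens to one disappears by 200 mV, and a selective pore then looks indifferent. The student is working at an effective 100 mV, where the advantage survives, and he is getting his events from long trajectories.

It would also be a mistake to present his ratio as the channel's physiological selectivity, since even this voltage likely trims the preference. His question, however, concerns only its direction. A stronger preference at lower voltage would give the same answer.

With calcium crossing a few times per microsecond, 48 microseconds should supply a hundred or more calcium events and only a handful of sodium events. That leaves the ratio rough, but it is ample to distinguish a large excess from equal traffic. He needs no additional voltage series. He should run the six trajectories, report both totals, and take a large calcium excess as a yes.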